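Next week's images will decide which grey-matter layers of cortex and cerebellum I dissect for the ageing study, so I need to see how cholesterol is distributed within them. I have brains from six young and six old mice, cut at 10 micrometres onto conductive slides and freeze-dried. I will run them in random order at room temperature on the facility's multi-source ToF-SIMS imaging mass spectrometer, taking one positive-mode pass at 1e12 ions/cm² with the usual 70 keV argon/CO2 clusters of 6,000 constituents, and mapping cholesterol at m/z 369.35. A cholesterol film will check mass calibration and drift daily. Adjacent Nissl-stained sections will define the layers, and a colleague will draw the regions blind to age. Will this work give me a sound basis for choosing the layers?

The ion at m/z 369.35 is protonated cholesterol minus water. Cholesteryl esters give the same fragment, but nearly all brain cholesterol is unesterified, so they should matter little. Beam damage is also minor with large clusters at this dose, and random order with daily checks handles drift.

Brightness, however, depends on ionisation as well as amount. Cholesterol accepts protons poorly and competes with phosphatidylcholine and other more basic tissue components. Under argon/CO2 clusters, it tends to appear strongly in white matter and very weakly in grey, although grey matter contains roughly a third as much per wet weight. Real differences between grey layers could thus sink into background, while visible bands could reflect myelinated fibres or a more favourable chemical environment. A pure cholesterol film cannot reveal this suppression. Water clusters supply protons and reduce it.

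The sampled surface may also be unrepresentative. A dose of 1e12 ions/cm² is one impact per 100 square nanometres, so a single pass reads only the outermost skin of a 10-micrometre section. In dried brain under vacuum at room temperature, cholesterol migrates to that surface and can crystallise, especially over myelin-rich areas. Bright regions could therefore mark where it surfaces most readily. Because myelin varies with layer and age, both distortions could repeat across mice and look anatomically convincing, despite blinding and accurate Nissl boundaries.

As planned, there is a high risk that the images will misrank the grey layers, although the size of the distortion is uncertain. Use the facility's water-cluster source, if fitted, on freshly cut sections kept frozen throughout transfer and analysis, since cooling the dried slides would not reverse any earlier migration. Before dissecting, confirm the layer ranking with filipin staining for free cholesterol on neighbouring sections from both ages. If that cannot be arranged by next week, postpone the choice of layers.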